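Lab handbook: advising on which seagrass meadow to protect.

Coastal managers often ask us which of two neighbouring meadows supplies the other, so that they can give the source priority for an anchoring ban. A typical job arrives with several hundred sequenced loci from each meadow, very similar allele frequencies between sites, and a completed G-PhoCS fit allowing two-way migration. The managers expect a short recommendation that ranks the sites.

1. **Fit three or more chains with different seeds before ranking anything.** Beyond roughly one migrant per generation, the apparent source can switch between runs, probably because the meadows are almost one interbreeding population. A single precise-looking posterior could misplace the ban.
2. **Calculate Nm for each chain.** Multiply the mutation-scaled migration rate by the recipient's θ and divide by four. A value above about 1 either way puts both directions in doubt.
3. **Test any proposed source by simulation.** Match population sizes, divergence and sampling, and include one-way and balanced exchange from Nm = 0.01 to 10. Refit repeatedly with the same settings, because agreement between real runs is insufficient if balanced exchange also produces a "source."
4. **List the chains individually.** Pooling conceals reversals.
5. **Confirm mixing with FST or ancestry tracts.** This supports connectivity independently of the fit.
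6. **Name a source only when replicates and simulations both support it.** Otherwise, report high gene flow of unknown direction and advise ranking on habitat condition, threats or direct dispersal measurements.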